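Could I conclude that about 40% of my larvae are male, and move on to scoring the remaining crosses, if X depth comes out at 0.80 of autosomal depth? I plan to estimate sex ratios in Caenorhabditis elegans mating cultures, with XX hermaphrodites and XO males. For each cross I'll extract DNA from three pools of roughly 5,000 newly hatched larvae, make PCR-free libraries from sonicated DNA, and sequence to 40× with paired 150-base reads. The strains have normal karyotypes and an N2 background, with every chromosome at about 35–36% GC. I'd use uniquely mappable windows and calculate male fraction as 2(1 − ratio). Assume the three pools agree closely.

With a male fraction m, the average larva carries 2 − m X chromosomes for every two copies of an autosome. The ratio is therefore 1 − m/2, and 0.80 gives 40%, provided both sexes contribute equal autosomal DNA per animal. That would be doubtful in adults, whose germlines and embryos differ greatly, but newly hatched males and hermaphrodites have almost identical cell numbers.

What else could bring X down to 0.80 with far fewer males? GC bias has little to work on, given nearly identical chromosome compositions and PCR-free libraries. Sonicating extracted DNA avoids the chromatin accessibility effects that might distinguish X, and dosage compensation changes transcription without changing copy number. Repeats could inflate autosomal depth, but uniquely mappable windows deal with them, while the N2 background and normal karyotypes make reference divergence and aneuploidy poor explanations. Replication timing can skew coverage in rapidly dividing material, but very few cells are replicating at hatching. Bacterial DNA would mostly cost reads without favouring any worm chromosome.

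Conversely, if the ratio came out near 1, could plenty of males be hiding? They would have to be selectively lost or resist lysis, and at this stage the sexes are too similar in size and cuticle for that to be plausible. I would read that result as mostly self-progeny. Some selfing also explains naturally why a mating culture would give 40% instead of 50%, and it doesn't compromise an estimate of the larvae actually present.

As for precision, sampling 5,000 larvae gives a standard error of about 0.7 percentage points per pool. At 40×, the X alone collects well over a million read pairs, so counting noise is smaller still. Agreement among three pools can't exclude a shared bias, but the likely sources are already addressed, and even a residual error of 0.01 in the ratio would shift the answer by only two percentage points.

I would conclude that about 40% of the larvae are male and move on to the remaining crosses.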